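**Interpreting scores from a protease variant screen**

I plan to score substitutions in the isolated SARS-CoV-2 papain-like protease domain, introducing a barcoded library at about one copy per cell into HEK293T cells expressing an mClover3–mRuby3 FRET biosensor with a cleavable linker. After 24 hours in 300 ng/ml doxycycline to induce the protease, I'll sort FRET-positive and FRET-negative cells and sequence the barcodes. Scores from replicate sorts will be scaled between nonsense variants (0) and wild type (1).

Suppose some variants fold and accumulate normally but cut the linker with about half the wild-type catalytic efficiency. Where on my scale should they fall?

Your score reflects how often a cell crosses a sorting gate after 24 hours, so the question is whether halving the cleavage rate moves cells across that gate. Each protease molecule can cut many sensors, cleavage is irreversible, and intact sensor is replenished only slowly. Even one induced copy can make plenty of enzyme, so wild type probably drives the reaction close to completion.

As a rough illustration, if wild type cuts sensor twenty times faster than it is replaced, about 95% is cleaved at steady state. A half-efficiency variant still cuts about 91%, and both cells sort as FRET-negative. To score near 0.5, the variant would need to leave about half the responding cells on the other side of the gate. That requires wild type to be only just clearing it, which is unlikely after a day of strong induction. Variation in expression softens this threshold, but mainly costs the variant a few low-expressing cells. Scaling between nonsense and wild type fixes the endpoints without making the interval linear.

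I would expect these variants to score close to 1, probably indistinguishable from wild type, with intermediate scores reflecting much larger catalytic losses. A score near 1 therefore means enough activity to clear the sensor under these conditions. To resolve twofold differences, shorten induction or reduce doxycycline until wild type cleaves only partially, and calibrate with a few variants of measured efficiency.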